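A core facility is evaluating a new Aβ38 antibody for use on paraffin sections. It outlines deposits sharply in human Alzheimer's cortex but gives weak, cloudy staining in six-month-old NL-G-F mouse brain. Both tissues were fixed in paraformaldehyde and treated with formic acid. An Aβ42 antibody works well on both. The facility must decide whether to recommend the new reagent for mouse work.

**Should the antibody be rejected?**

Not yet. Paraformaldehyde followed by formic acid can smear Aβ38 in knock-in mice while largely sparing Aβ42 and human plaques.

**What should the facility do?**

It should fix one hemisphere for a day in Davidson's fluid (37% formaldehyde, 95% ethanol, glacial acetic acid and water, 2:3:1:3) and the other in paraformaldehyde, then stain and image identically. The evidence is qualitative, so several mice should be checked.

**What would solid plaques with Davidson's alone mean?**

The cloudiness would reflect preparation, and the facility should recommend that fixative with the antibody.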